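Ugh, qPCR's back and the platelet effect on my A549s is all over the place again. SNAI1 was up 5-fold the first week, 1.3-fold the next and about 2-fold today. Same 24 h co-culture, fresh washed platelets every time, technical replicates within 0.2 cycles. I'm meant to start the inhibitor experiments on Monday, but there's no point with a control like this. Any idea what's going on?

My first suspect is the platelet prep, especially if each week was a different donor. Your tight technical replicates only clear the qPCR pipetting. In order, I'd consider these:

- Donors and preps differ in how much TGF-β they deliver, and platelets activated during washing lose it to the discarded supernatant. Wash with 1 µM PGE1, rest for 30 minutes, dose by count, and check P-selectin and recent medication.
- The A549s may be starting in different states. Fix the seeding density, passage range and serum lot, and use 0.5% serum overnight, since FBS contains TGF-β.
- SNAI1 peaks within a few hours, so 24 hours catches a variable tail. Harvest it at 2 to 4 hours, and use SERPINE1 at 24.

Today, compare the raw Cts across your three runs. If untreated SNAI1 moves, suspect the cells. If the reference gene shifts in platelet wells, rinse more thoroughly and add a second reference, since platelets carry RNA too.

Before Monday, try two or three donors on one plate beside 2 ng/mL TGF-β1. Differences there implicate the platelets, and keeping that TGF-β control in every run will expose cell drift.

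You can still start if each inhibitor is compared with vehicle using the same prep. If the induction stays too small, pooled, frozen releasate gives a steadier stimulus, though it omits contact effects.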